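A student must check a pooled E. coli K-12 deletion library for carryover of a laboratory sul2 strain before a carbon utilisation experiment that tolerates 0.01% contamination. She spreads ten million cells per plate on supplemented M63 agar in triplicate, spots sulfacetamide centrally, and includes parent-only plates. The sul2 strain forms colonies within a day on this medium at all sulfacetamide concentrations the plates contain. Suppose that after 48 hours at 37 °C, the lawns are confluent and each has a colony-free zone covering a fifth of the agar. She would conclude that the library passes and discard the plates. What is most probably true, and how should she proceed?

I will begin with the numbers. At 0.01% contamination, ten million cells would include a thousand sul2 cells. A fifth of each plate is clear, so about two hundred should lie within each zone, or six hundred across the three plates. She sees none. Taken at face value, zero among six million cells gives a 95% upper limit of about one in two million, some two hundred times below her tolerance.

Could the drug near the spot be strong enough to suppress even the resistant strain? That is ruled out, because it forms colonies at every concentration present. Slow growth is also unconvincing, as it needs one day on this medium and has had two. Supplements or a heavy inoculum can antagonise sulfonamides, but that would let susceptible cells fill the zone, and the zones are clear.

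I should also consider whether the surrounding cells could hide rare resistant ones. Susceptible cells divide a few times before their folate runs out, and the outer lawn consumes nutrients. Yet the clear area would be nearly four centimetres across on a standard plate, and resistant cells have been growing there from the start. Competition might shrink colonies near the edge, but I would not expect it to erase hundreds throughout the zone. Sul2 is a drug-insensitive enzyme that protects the cell carrying it, so resistance does not require a large group of resistant neighbours. Even if only a tenth of the contaminants formed colonies, she would expect sixty at the threshold.

The library is very probably well below 0.01% contamination with the sul2 strain. This does not prove total absence, but her experiment does not require that. She can record the result as a pass, discard the plates and go ahead with the carbon utilisation experiment.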